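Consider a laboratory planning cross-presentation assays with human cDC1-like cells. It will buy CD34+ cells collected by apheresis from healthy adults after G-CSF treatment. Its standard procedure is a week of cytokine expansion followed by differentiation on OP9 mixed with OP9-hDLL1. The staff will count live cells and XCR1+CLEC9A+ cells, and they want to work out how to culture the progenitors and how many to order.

The harvest is built up in stages, so the procedure can be derived from what each stage contributes. Let N be the starting number of progenitors, E their fold expansion in cytokines, D the live cells recovered per cell placed on feeders, and f the fraction of those that are XCR1+CLEC9A+. The final number is N × E × D × f.

A feeder-free week is worth including when E is well above one. That condition fails for progenitors from non-mobilized adult blood, which do not expand at this stage. For them, direct plating on feeders with an adapted cocktail gives more cells, and replacing parental OP9 with human marrow mesenchymal stromal cells raises live yield about tenfold. Even there, results depend on the lab, so the change calls for a same-donor comparison with OP9 cultures.

Here, the donors receive G-CSF before collection, which means the progenitors are mobilized. Such cells do expand in cytokines, and established protocols turn them into cDC1-like cells. E therefore contributes to the harvest, and the reason for removing that stage is absent. The usual steps follow.

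1. Thaw the CD34+ cells and count the viable ones to obtain N.
2. Culture them for a week in the laboratory's standard expansion cytokines. Divide the new count by N to obtain E.
3. Transfer them to OP9/OP9-hDLL1, using the established feeder preparation, differentiation medium and feeding schedule.
4. Harvest at the usual time and count live human cells, excluding feeders. Divide by the number transferred to obtain D.
5. Stain for XCR1 and CLEC9A to obtain f.
6. Divide the number of cells the assays require by E × D × f, and add a margin for donor variation and sorting losses.

The laboratory can use its own routine values for the first order and update them after the first harvest. It should go ahead with pre-expansion and OP9/OP9-hDLL1 as planned.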